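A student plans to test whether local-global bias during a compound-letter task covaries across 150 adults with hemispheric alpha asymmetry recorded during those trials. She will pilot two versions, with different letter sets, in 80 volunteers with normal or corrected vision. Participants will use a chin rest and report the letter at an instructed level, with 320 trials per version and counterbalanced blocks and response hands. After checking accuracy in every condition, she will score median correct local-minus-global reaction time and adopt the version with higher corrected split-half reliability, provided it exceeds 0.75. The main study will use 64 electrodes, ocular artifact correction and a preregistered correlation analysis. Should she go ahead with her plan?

Subtracting two strongly correlated reaction times can leave a robust group effect with little dependable variation between people. The pilot addresses this directly by testing the reliability of the difference score itself, with about 160 trials per level before errors are removed. Choosing the better of two versions will flatter the estimate slightly, but probably not enough to matter with 80 volunteers. Split-half reliability does not establish stability across days, yet it suits a question about behaviour and EEG from the same trials.

Local and global judgments also differ in letter size and difficulty, so the subtraction might retain effects of eyesight or response caution. Normal or corrected vision, a fixed viewing distance and accuracy checks in every condition make those unlikely to dominate. Ocular correction addresses the main electrical effect of eye movements. Stable skull asymmetries should mostly weaken a correlation, and 150 participants give reasonable power for an observed value of roughly 0.23.

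Counterbalancing deserves a closer look, because effects that cancel in a group mean can remain in each person's score. If some participants complete all local blocks first and others all global blocks first, practice pushes their scores in opposite directions. Odd and even trials share that shift, so it would count as reliable variation. Similarly, a fixed hand assignment can lateralize sensorimotor activity in the alpha band, and tying one hand to each level would also put hand speed into the bias score. These concerns largely disappear when the balancing occurs within each person, which the plan may already intend.

She should go ahead, with the single precaution of confirming that each participant receives both levels in a balanced sequence and uses both hands equally at each level, in the pilot and the main study. With that in place, it is fairly unlikely that the procedure would select a misleading measure.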